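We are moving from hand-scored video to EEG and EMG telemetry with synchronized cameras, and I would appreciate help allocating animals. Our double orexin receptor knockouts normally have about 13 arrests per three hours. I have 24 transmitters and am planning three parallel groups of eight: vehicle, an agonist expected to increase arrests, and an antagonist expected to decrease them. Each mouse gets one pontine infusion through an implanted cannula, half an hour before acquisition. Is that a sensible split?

I would postpone the antagonist arm. Whatever instrument does the counting, the cannula and vehicle infusion together can leave only about a twentieth of the usual arrests. Your entire control group might produce five, so even complete suppression would be hard to demonstrate. Put the transmitters into vehicle and agonist groups, where a severalfold rise could show. This forecast rests on little evidence, so verify it in a few implanted, vehicle-infused mice and simulate your power from their counts. Intraperitoneal saline cannot serve as that check, because it leaves arrests near their normal rate.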